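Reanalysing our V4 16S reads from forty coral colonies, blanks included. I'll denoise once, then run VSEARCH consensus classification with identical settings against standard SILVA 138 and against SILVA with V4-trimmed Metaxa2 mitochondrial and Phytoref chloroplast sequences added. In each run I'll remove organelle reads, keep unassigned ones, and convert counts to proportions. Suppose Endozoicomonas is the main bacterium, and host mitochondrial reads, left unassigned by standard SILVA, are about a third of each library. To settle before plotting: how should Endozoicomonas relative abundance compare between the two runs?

The two runs share the same denoised reads, so the comparison depends on which reads leave the denominator. SILVA-based organelle filtering is best suited to samples whose organelle sequences resemble its references, as many plant sequences do. Coral mitochondrial small-subunit rRNA is divergent and poorly represented, so it goes unassigned and survives your filter. The added references supply the missing close matches.

One worry is that thousands of extra mitochondrial sequences, some poorly annotated, could pull real bacteria into the discard pile. For that to happen to Endozoicomonas, mitochondrial entries would have to make up most of its accepted VSEARCH hits. It is well represented in SILVA and very distant from animal mitochondria, so an occasional mislabelled reference is unlikely to win the vote. Cancelling the expected increase would take the loss of a third or more of its reads, which is implausible. Any losses are more likely among rare, poorly represented relatives of mitochondria, such as some Rickettsiales.

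The other question is whether the trimmed additions cover your hosts. Coral mitochondrial sequences evolve slowly, so related corals should usually provide adequate matches. You can confirm this from your outputs by checking that the abundant, previously unassigned variants are now labelled mitochondrial.

Expect Endozoicomonas relative abundance to be about 1.5 times higher with the extended reference, with essentially unchanged read counts. For example, 40 reads in every 100 become 40 in 67, moving from 40% to 60%. For each colony the factor is 1/(1 − m), where m is the newly removed fraction of the reads retained in the standard run. It will therefore vary with host content, and be somewhat higher if many chloroplast reads were already removed. Ratios between bacteria should stay the same. Plot the extended run as the better estimate of bacterial composition.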